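Keep early and late sprouts separate when measuring phenolic responses

Melon sprouts from one seed lot that reach full cotyledon expansion a week apart differ in phenolic composition, even without salt. The gap between these cohorts generally exceeds the effect of mild salt treatment. Late sprouts average about four times the hydroxycinnamic acids and a quarter of the hydroxybenzoic acids, while the sum of measured phenolics differs far less. Salt can also raise a compound in one cohort with no clear change in the other. Matching visible stage therefore does not match chemistry, and pooling a tray's picks can blur responses. Because salt can enlarge the late share, a pooled concentration can even shift without either cohort's chemistry changing.

Slow germination is an untested explanation for the gap, which could instead come from late sprouts growing in older, thinned trays. Separate sampling helps in either case.

For unevenly developing melon, keep the cohorts apart. This doubles the samples and has not been compared directly with pooling. Pick only sprouts with fully expanded cotyledons. At 20 °C with 12 hours of light daily, start with days 6 and 14 after sowing for 0 or 12.5 mM NaCl, days 7 and 15 for 25 mM, and days 7 and 16 for 50 mM. Count, weigh and assay each tray's picks separately. Analyze cohort as a factor, including its interaction with treatment, and account for picks sharing a tray. Compare treatments within cohorts, and report each cohort's share and harvest day, since salt can change both.

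The effect is established in seed saved from two melon hybrids and sprouted at 0–50 mM NaCl. Its size depends on cultivar, some flavonoids shift in opposite directions between cultivars, and salt responses can be weak.

With other unevenly developing species, check before pooling. Grow four untreated and four treated trays, pick both cohorts at the same stage, and assay individual target compounds per unit dry mass. Compare the cohorts' concentrations and treatment responses. If either differs enough to alter your conclusion, or readings are too low or noisy to tell, keep cohorts separate. If both agree within a margin too small to matter, pool for that seed lot and dose. This detects the problem without identifying its cause.

Pooling is also right when you need only the content of a blended product, or when nearly all sprouts in every treatment are ready together. Otherwise, sample and analyze early and late sprouts separately.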